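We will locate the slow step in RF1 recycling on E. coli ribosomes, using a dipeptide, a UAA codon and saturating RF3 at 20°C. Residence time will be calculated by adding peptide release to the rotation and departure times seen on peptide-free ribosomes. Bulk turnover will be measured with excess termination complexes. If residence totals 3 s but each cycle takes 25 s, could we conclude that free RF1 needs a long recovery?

The two assays use substrates with different pasts, one spent and one fresh. Whenever fresh substrate needs a step that spent substrate has finished, subtraction leaves a remainder that is easily assigned to the wrong partner. Here residence would be underestimated, and time that RF1 spends on the ribosome would be credited to recovery in solution.

Ribosomes terminating for the first time must activate before rotating, which takes roughly 30 s at 20°C even with saturating RF3. The mechanism is unknown, peptide release is far too fast to explain it, and rebinding ribosomes skip it. That could fill the entire gap. The applicants should time first RF1 bindings on peptidyl-tRNA complexes, in six-minute recordings with dyes lasting near 300 s. The result should roughly match the cycle time, calculated as active RF1 divided by the initial release rate.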